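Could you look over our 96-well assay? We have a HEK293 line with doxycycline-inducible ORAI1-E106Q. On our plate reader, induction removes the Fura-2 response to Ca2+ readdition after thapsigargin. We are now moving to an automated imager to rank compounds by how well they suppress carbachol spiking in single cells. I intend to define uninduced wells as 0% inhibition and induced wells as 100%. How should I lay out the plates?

Give the 100% position to wells with no entry, using ORAI triple knockouts or uninduced cells in 5 µM Gd3+. Your induced cells may go on spiking, apparently because influx too slight for Fura-2 can still replenish stores. Changing instruments does not remove that problem, and an incompletely inhibited standard would inflate every compound's score.

On each plate, include uninduced, induced, induced plus 5 µM Gd3+, and zero-entry wells. Use 2 mM Ca2+ and enough carbachol to make most uninduced cells oscillate. Image for 15 minutes and count spikes after the opening burst. Calculate inhibition as 100 × (uninduced − test)/(uninduced − zero entry), using mean spikes per cell. Read that alongside the oscillating, plateau and nonresponding fractions and the frequency among oscillators, since partial block can turn plateaus into spikes.

If Gd3+ silences the induced wells, they probably retained entry. Use them as your standard only if they already match the zero reference. E106Q comes close to that in HSG salivary cells, but you cannot assume it will in HEK293.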